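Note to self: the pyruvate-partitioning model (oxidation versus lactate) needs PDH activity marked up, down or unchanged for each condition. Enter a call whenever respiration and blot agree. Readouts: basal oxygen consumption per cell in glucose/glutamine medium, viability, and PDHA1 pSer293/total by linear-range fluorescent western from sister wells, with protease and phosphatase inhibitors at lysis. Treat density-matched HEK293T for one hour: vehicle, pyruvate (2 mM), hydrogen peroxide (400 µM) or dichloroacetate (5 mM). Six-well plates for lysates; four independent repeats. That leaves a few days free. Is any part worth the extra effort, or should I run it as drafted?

Dichloroacetate and pyruvate both inhibit the PDH kinases, so lower pSer293 with higher respiration would have a reasonably direct interpretation. Matched density, linear detection and inhibitors at lysis cover the main technical concerns, and one hour leaves little time for enzyme abundance to change. Pyruvate destroys peroxide, but they are in separate wells and the stated medium contains none.

Peroxide differs from the other treatments because it can break the link between each readout and PDH activity. It can promote oxidative modification of the complex's lipoyl groups, leaving an enzyme that is dephosphorylated yet inactive, although results on this differ between labs. It can alter the kinases too. Meanwhile, it can lower respiration by inhibiting aconitase or GAPDH, or by depleting NAD, while glutamine supports oxygen consumption that bypasses PDH. The two readouts could thus agree for unrelated reasons, or disagree and leave the model without an entry. Good viability would not exclude any of this, since it all happens in living cells.

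More repeats would sharpen the same ambiguous measurements. What is missing is a measurement of catalysis itself. An immunocapture PDH activity assay with supplied substrates and cofactors would separate the state of the complex from damage elsewhere, and it fits into a few days. It reports capacity, so actual flux in the model would still depend on substrate supply.

Spend the spare days on that assay for vehicle and peroxide, with dichloroacetate as the positive control. Prepare the extracts after washing off the peroxide, with kinase and phosphatase activity blocked and without added reductant, which could reverse the inhibition. If activity follows the blot, enter that call. If it does not, enter the measured activity and note that pSer293 is unreliable under peroxide. Run the rest as drafted.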